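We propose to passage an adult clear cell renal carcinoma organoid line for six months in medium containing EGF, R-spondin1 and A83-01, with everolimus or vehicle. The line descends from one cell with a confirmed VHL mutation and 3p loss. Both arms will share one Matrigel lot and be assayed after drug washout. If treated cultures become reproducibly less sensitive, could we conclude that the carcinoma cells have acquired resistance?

Variation between matrix batches is the obvious objection, but the shared lot answers it.

I looked harder at the long expansion in rich medium. Where two cell types share a dish, the one better served by the recipe can gradually replace the other, and replacement can pass for adaptation. Fresh renal tumour cultures run this risk, because R-spondin1 and A83-01 help normal kidney, while the carcinoma generally needs EGF but neither of those. During derivation I would keep EGF and drop the pair, confirming the choice by withdrawals in both tissues, since mutations can mislead.

Replacement requires a normal cell to be present, however, and this line comes from a single verified tumour cell. Reduced sensitivity relative to vehicle would therefore reflect a change in the carcinoma cells. I support the conclusion and the medium as proposed.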